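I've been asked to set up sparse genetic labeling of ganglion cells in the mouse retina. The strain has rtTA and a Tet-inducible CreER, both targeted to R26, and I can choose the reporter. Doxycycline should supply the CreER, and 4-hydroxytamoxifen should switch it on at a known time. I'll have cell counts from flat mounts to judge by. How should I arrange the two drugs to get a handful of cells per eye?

My instinct is to give doxycycline just ahead of the injection, but this strain labels few or no ganglion cells when it starts later than about E5. Piling on 4-hydroxytamoxifen (4HT) won't fix that. Starting at conception works, at the price of some recombination without 4HT.

That puts daily plug checks first on my list. I'm aiming for doxycycline from E2–E4, then one maternal intraperitoneal injection at E10–E12. I can test 0.5–2 mg/mL in water, 1.75 mg/g in food, or both. Success means 1–50 cells per retina, with about a third still blank. The boundaries are approximate, and some dose combinations give nothing.

Using my final reporter, since sensitivities differ widely, I'll pilot E0, E2–E4 and post-E5 starts with everything else fixed. Each gets doxycycline-only litters. I'll score actual cells, as faint axon bundles can stain without recombination.

If even E0 plus 4HT is empty, I'll check doses, delivery, driver and reporter. Otherwise I'll take a regimen that labels usefully while its controls show no cells.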